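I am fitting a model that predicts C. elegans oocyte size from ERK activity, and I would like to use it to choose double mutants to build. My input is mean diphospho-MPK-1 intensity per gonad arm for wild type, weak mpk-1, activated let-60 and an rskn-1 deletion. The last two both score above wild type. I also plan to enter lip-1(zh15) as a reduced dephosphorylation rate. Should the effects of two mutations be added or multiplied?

Check their signs first, because either rule would have rskn-1 loss intensifying activated Ras. It actually suppresses those small oocytes at 25 °C and enhances the large oocytes of weak mpk-1 at 20 °C. Its extra staining sits in the loop, while the Ras phenotype is attributed to early pachytene activation speeding meiotic progression. A whole-arm mean treats these as interchangeable.

Rebuild the inputs as follows.

1. Replace the mean with four values, for early pachytene, midpachytene, loop and proximal oocytes. To make them comparable, identify genotypes by prelabeling with distinct marker antibodies, stain them mixed, and acquire from one slide with wild type setting the exposure.

2. Pair each profile with single-mutant oocyte size. Do not assign a positive effect to loop signal accompanied by normal oocytes. For an ERK substrate, allow output to fall as phosphorylation rises. A combined relay and feedback role could explain this for RSKN-1, though that remains a hypothesis. Size alone will not do either, as ooc-5 mutants have small oocytes with normal staining.

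3. Fix each sign using doubles with weak mpk-1 and activated let-60. This matters more than any fitting choice. A mutation that worsens the former and rescues the latter lowers output, and the reverse pattern means it raises output.

4. Collect every genotype at both temperatures and keep them separate in the fit, since nulls can be temperature dependent too.

5. Validate against something you did not fit, such as HTP-1 phosphorylation. Persistence of pachytene nuclei past the loop is also consistent with low output.

Leave the lip-1 sign open. Laboratories report conflicting germline staining with zh15, for unexplained reasons. Measure the relevant region and oocyte size in your stock, and see whether weak mpk-1 rescues or worsens any defect.

Finally, estimate magnitudes yourself. The rskn-1 interactions come from one allele and mainly qualitative images, so they supply only a direction.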